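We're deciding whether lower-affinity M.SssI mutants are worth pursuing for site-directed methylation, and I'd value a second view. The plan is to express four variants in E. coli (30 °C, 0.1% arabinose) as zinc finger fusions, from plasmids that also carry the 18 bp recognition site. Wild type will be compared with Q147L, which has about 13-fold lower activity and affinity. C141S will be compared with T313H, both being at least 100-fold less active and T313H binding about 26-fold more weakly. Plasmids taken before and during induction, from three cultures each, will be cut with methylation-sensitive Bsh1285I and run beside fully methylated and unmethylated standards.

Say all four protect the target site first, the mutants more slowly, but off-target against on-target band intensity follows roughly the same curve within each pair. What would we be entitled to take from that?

The case for weakening the enzyme assumes that its own DNA binding drives off-target methylation, while tethering makes up for the loss at the target. Your comparison tests that well, because plotting off-target against on-target methylation separates specificity from speed. A slower enzyme looks cleaner at a fixed time, but a more specific one should show less off-target methylation at equal target protection.

One concern is that the zinc fingers could bind elsewhere and deliver the enzyme there, setting a floor that hides any gain. To flatten the difference from a 13-fold or 26-fold affinity change, that route would have to supply most off-target methylation even in the tighter-binding partners. That is unlikely for an 18 bp recognition domain attached to an enzyme that readily methylates CpGs unaided. Early target protection also shows that the targeting works. The simpler explanation is that the mutations slow tethered and untethered methylation by similar factors.

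The digest relies on methylation blocking cleavage and on the bands still having room to change. Your E. coli host has no CpG methylation of its own, the standards define both endpoints, and the uninduced samples reveal leaky expression. Since you see the target protected first, the series resolves the informative range before saturation. It samples only Bsh1285I sites and could miss a modest gain, but a several-fold improvement should separate the curves.

You would be entitled to conclude that, in these fusions in E. coli, lowering M.SssI's DNA affinity gives no appreciable gain in specificity at matched on-target methylation. The C141S and T313H pair strengthens this, because both are severely slowed yet differ greatly in binding. I would not pursue these mutants for specificity alone, and would try lower fusion levels or a split enzyme instead. Their behaviour in mammalian chromatin would remain untested.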